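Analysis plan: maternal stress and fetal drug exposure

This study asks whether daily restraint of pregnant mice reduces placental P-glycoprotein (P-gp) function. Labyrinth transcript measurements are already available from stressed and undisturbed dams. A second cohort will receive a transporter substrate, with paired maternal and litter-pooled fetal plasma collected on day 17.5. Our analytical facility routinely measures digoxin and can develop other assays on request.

The probe will be paclitaxel, infused to a verified plateau, because it is bulky and lipophilic. Digoxin risks a false negative despite its sensitivity in cultured cells. Being narrow and poorly permeable, it probably travels through gap junctions between the two syncytial layers, avoiding the P-gp at their interface.

Unbound fractions (fu) will be determined by equilibrium dialysis in both groups, since altered binding could mimic altered transport. We will compare (fetal/maternal concentration) × (fetal fu/maternal fu), using one value per dam. Because this mechanism is provisional, inhibitor-treated controls will test probe sensitivity.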